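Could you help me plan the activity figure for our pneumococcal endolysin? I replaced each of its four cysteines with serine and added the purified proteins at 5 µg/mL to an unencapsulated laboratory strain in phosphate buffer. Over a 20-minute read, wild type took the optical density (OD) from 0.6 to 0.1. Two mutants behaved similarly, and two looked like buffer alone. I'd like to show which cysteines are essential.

Before calling either cysteine essential, repeat the read for at least three hours. An impaired endolysin can appear idle for more than an hour and still end up killing about as well as wild type. Your window may contain only that delay.

Keep concentrations matched, read every minute and shake briefly every five. Run each protein with and without 10 mM dithiothreitol, with enzyme-free cells in both buffers. Rescue by reductant would not prove that the protein was oxidized.

Correct for the controls' decline and fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. A1 and A2 are the starting and final plateaus, t0 is the halfway time, and τ describes the spread. Give the figure one panel for lag, t0 − 2τ, and another for maximal rate, (A1 − A2)/(4τ). If wild type drops immediately, mark its lag unresolved and measure its steepest slope.

Add colony counts at one and three hours against time-matched controls to separate postponed killing from lost activity. Three hours is only a lightly tested guide, so let your slowest mutant finish before fitting.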